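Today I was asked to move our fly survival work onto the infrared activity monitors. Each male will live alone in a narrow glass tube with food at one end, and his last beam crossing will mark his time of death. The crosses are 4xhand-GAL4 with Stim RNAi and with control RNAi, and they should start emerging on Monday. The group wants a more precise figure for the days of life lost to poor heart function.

Loading intact flies would give me precise death times while overstating the heart's share. This knockdown also damages wings, probably because wing hearts express hand, and tubes still offer food and walls to stick to. In vials the deficit comes out roughly 2.5 times too large. I can't assume that factor here, so I'll include separate winged groups.

For the main comparison, I'll snip both wings off every knockdown and control male on eclosion day, then take control minus knockdown median lifespan. I'll verify that against wing-sparing tinC-GAL4.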